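Routine manipulation is a stimulus, and a cell's answer to it is easily mistaken for its ordinary behaviour.

When muscle precursors are detached and transfected in suspension, few go on to fuse into fibres. Stress from detachment and concentrated reagent is a possible reason, and they perform better if given the DNA while still attached.

When a recording pipette is sealed onto a cultured neuron, the mechanical disturbance launches a calcium wave, and some nearby neurons fire more readily for several minutes. Handling can thus depress a useful function or provoke an unwanted one.

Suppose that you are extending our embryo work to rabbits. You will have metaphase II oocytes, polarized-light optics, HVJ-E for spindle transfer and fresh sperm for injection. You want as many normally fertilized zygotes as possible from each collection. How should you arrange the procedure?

Any step that disturbs these cells ahead of the intended signal could set them off early. Aspiration and fusion are the counterparts of detachment and sealing. In mice they can activate oocytes, probably through calcium entry, so meiosis resumes without sperm and good oocytes appear poorly fertile. Waiting restores a neuron, but cannot reverse anaphase.

Injecting first and transferring immediately can keep mouse fertilization near injection-only levels. Laboratories differ on this, and in rabbits it is only a possibility, so test it:

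1. Divide age-matched oocytes among injection first, transfer first with an hour's rest, and injection alone.
2. In the first group, inject intact recipients and move them directly into cytochalasin B. Start from the mouse conditions of 2.5 µM for 5–10 minutes.
3. Exchange spindles, fuse without pausing and wash thoroughly.
4. Stain tubulin and DNA in some transfer-first oocytes just before injection, looking for anaphase.
5. Score two pronuclei with a second polar body, and adopt the order that performs better across sessions.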